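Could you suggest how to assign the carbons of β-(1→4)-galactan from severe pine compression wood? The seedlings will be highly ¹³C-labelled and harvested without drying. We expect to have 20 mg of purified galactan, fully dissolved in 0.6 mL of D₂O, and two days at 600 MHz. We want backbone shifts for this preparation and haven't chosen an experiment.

Sensitivity is the usual worry with carbon, but 20 mg of highly labelled material is ample. The source made me pause, since tracing bonded carbons needs resolved lines, and a polymer trapped in assorted conformations doesn't give them. Inside compression wood, galactan is restrained and disordered enough that its broad signals overlap cellulose, leaving INADEQUATE with a partial assignment.

That difficulty requires the wall, however, and your galactan will be purified and dissolved. Its segments can move freely, and there is no cellulose to overlap.

Treat it as any soluble polysaccharide. Record an HSQC and a solution INADEQUATE, then follow the bonded pairs from C1, near 105 ppm, through the linked C4, near 78 ppm, to C6, near 62 ppm. The HSQC will give you the attached protons as well.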